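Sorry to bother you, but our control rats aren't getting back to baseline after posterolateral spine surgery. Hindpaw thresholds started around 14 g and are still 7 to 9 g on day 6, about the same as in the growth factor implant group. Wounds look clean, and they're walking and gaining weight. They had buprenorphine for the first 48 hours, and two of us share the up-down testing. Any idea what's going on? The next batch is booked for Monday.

My best bet is ordinary postoperative hypersensitivity. Muscle stripping and decortication can lower thresholds for two weeks or more in healthy rats, so day 6 may be too early to separate the groups. In order of likelihood, I'd consider these causes:

- The surgery is still having an effect. Retest on days 10, 14 and 21, looking for a steady climb, and keep retraction and decortication consistent.
- You two score differently. Split the existing data by tester, then both test the same six rats blind, an hour apart. If you consistently disagree, use one tester per rat, including baseline.
- Repeated testing or poor habituation is lowering thresholds. Any unoperated rats on the same schedule would read low too. Allow 20 to 30 minutes to settle and test at most three times weekly.
- The exposure or control carrier is irritating a nerve. Suspect this with marked asymmetry or no recovery by day 21, then check implant position and ganglion ATF3.

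Buprenorphine hyperalgesia is less likely four days after stopping, so keep your analgesia.

Do the tester comparison before Monday, then go ahead with two or three baseline sessions and follow-up to day 28, if your protocol allows. Include exposure-only shams if your controls receive a carrier. Should controls stay low, add gait or weight-bearing measurements to help separate the groups.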